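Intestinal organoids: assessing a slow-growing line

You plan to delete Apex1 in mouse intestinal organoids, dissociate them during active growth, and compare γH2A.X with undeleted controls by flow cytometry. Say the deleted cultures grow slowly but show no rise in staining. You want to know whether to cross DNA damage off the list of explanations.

Quantify abasic sites with an aldehyde-reactive probe before crossing anything off. Use equal amounts of DNA from deleted and control organoids, and measure apoptosis with cleaved caspase-3. In some dividing immune cells lacking this enzyme, γH2A.X falls below a bright healthy baseline while lesions accumulate. That finding varies between labs, so see which way your organoids go: compare live cells early and late, overall and matched for division and DNA content. If abasic sites are raised, keep DNA damage on your list, however faint the staining.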